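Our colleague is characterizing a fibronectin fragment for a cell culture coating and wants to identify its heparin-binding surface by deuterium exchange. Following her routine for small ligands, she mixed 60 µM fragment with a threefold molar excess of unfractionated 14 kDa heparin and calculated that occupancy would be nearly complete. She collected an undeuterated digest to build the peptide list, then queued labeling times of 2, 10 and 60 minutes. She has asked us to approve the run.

The mixtures should be remade with far less heparin. Each long chain can hold several fragments through loose electrostatic contacts and may encourage aggregation. At equimolar heparin or above, she risks protection across the entire protein and badly reduced coverage. Her occupancy calculation predicts neither, and an undeuterated digest cannot show protection at all.

She should start at a protein-to-chain ratio of 5:1, which takes 60 × 14 / (1000 × 5) = 0.168 mg/mL heparin. A 2:1 sample at 0.42 mg/mL and a heparin-free reference complete the pilot. She also needs a time point of 30 seconds or shorter, because the difference may be gone by two minutes.

After demonstrating binding in her labeling buffer, she should deuterate all three and compare uptake, peptide recovery and envelope shapes, examining split envelopes before averaging. The full run should use the least heparin that reproducibly protects discrete regions while preserving coverage.

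Findings vary among groups, so she must verify the ratio herself. Physiological salt may call for gradual increases.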